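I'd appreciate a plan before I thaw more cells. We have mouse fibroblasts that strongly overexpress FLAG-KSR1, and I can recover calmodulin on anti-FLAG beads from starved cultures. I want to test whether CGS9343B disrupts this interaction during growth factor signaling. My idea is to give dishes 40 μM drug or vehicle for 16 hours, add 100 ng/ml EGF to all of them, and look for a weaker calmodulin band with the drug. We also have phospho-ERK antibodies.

Expect the drug lane to be the stronger one. EGF removes most calmodulin from KSR1 within about a minute, and CGS9343B blocks that release without altering resting binding. If every dish gets EGF, you cannot tell this from a drug that increases binding beforehand. The difference can persist through hours on beads, so don't count on rebinding in the lysate to level it.

1. Compare 1 mM calcium with 1 mM EGTA in the lysis and wash buffers. Chelation should abolish recovery and would conceal any drug effect, so continue with calcium.
2. Give EGF alone for 0, 1, 5 and 10 minutes. Confirm the direction of the change and pick a time when it is complete.
3. Run four conditions: resting vehicle, stimulated vehicle, resting drug and stimulated drug. Do at least three independent experiments. This is the most important change to your design.
4. Calculate R = calmodulin signal / precipitated KSR1 signal, scaled so that resting vehicle is 1. Compare R(stimulated) − R(resting) between treatments. About −1 means complete release. About 0, with an unchanged baseline, means fully blocked release.
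5. Check that pretreatment spares viability, protein levels and resting MEK and ERK binding to KSR1. Blot for activated EGF receptor, since cells that never receive the signal would also keep the complex.
6. Measure KSR1 and phospho-ERK in membrane and cytosolic fractions. Retained complex can accompany lost KSR1 recruitment and ERK activation at the membrane, while cytoplasmic activation largely continues.

That pattern would suggest that calmodulin holds KSR1 in the cytosol, but would not prove it or show direct stabilization by the drug. The evidence is limited to one antagonist in one overexpressing line, and ERK activation may be unaffected at normal KSR1 levels. Try a structurally unrelated antagonist and endogenous KSR1 before making a wider claim.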